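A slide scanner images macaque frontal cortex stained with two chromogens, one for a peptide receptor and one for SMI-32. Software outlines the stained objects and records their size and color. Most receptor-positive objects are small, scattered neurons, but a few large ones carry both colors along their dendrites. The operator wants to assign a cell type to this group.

The software's double-positive count sums two sources: receptor-bearing pyramidal cells that stain with SMI-32, and receptor-bearing multipolar cells, probably interneurons, that also stain. If the first source is zero, the second can still produce a small count. Both are large, so size filtering cannot separate them.

It follows that even "putatively pyramidal" requires further evidence. Trace double-labeled dendrites to their somata, using confocal stacks of fluorescently stained neighboring sections, and require a pyramidal body with a dominant dendrite pointing toward the pia. Then pair the receptor with neurogranin. Assign "pyramidal" only if both checks support it.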